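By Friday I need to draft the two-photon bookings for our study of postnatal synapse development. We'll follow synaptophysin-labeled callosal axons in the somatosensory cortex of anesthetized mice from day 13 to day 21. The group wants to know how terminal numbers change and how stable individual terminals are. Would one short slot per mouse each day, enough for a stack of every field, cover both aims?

I should book daily stacks for net density and add movie sessions for individual puncta. Some puncta at these ages move, split or merge within minutes, and even large ones can travel. With daily snapshots alone, I could mistake a relocated punctum for one terminal lost and another formed.

The short slots cover numbers. I'll keep volumes and settings constant, omit sessions with bone regrowth or changed mean punctum intensity, and compare three-day averages of count/volume, field by field.

The longer slots go on days 13 and 21. Each needs a 30-minute movie, with 1 µm z-steps and a stack every 30 seconds, for 3D tracking. I'll also match each movie's first and last stacks by position, correcting any shared drift or flickering detection first. If moves, splits or merges show up as turnover, the daily data will be used for density alone.

If false turnover is negligible, I'll need to confirm that over several hours before matching across days. Friday's request will therefore list nine daily slots, two movie sessions and two provisional half-days.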